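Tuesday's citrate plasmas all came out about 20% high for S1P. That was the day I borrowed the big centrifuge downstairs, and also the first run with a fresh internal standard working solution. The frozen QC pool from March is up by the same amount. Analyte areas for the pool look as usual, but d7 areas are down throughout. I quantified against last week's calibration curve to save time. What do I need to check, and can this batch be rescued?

The fresh internal standard is almost certainly weaker than the old one, and the batch can very likely be rescued. A d7 signal about 17% low gives results 20% high against the old curve. The centrifuge cannot explain the rise in a pool frozen in March, and normal analyte areas argue against extraction losses or reduced instrument sensitivity.

1. Keep Tuesday's working solution and extracts, since the rescue depends on them.
2. Dilute the old and new working solutions identically, add equal amounts of unlabelled S1P, and inject each in triplicate. A new to old ratio of about 0.83 for normalised d7 response confirms the cause. If the old solution is gone, compare against a fresh preparation.
3. Check the dilution arithmetic and whether the stock was fully dissolved, because S1P comes out of cold methanol. If the solutions match, check the pipette and volume used for Tuesday's spike.
4. Extract a full curve, blanks and QCs using Tuesday's solution, mixed and dispensed as it was then. Run them with the stored extracts and requantify. The exact d7 concentration cancels when calibrators and samples receive the same amount.
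5. Accept the batch if Tuesday's pool extract and the fresh QCs return to your usual limits, typically within 15% of target, and the 20% shift has gone.

If the extracts are gone, you can apply the new curve to Tuesday's ratios, provided the original QCs then pass and you document the deviation. If the working solution is gone or has changed, re-extract spare plasma with a fresh curve. Scaling by the QC pool alone is suitable only for exploratory data, because it leaves no independent check.

Any rise remaining in the plasmas but not the pool would justify checking the borrowed centrifuge's actual g force for platelet carryover. In future, warm and sonicate the d7 stock before diluting it, and run a new curve with each batch, especially after changing internal standard.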